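Dear student,

When several things are measured as one, we get too few of them and credit each with too much. Purified gene delivery particles, for instance, can cluster in ordinary buffer, probably through their surface sugars. Light scattering then reports a particle several times the true size.

Likewise, a DNA clone can carry two unrelated inserts and two copies of the cloning vector. Assembly from short reads collapses the identical copies, so the inserts pass for one and their genes seem linked. Neither measurement announces that its object is a group. With that in mind, here is your plan.

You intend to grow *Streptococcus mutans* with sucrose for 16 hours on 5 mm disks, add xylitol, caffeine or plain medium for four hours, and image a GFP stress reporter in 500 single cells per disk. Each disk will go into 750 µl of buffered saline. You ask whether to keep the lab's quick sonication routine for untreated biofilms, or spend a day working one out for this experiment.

Your measurement needs every sample to come apart into individuals. Any that remain joined will be read as one oversized object, like those delivery particles. Rejecting such objects won't rescue you, because they may hold the most responsive cells, and you would then understate induction.

Spend the day. Both compounds can toughen an established biofilm within four hours, apparently by inducing GbpC, a lectin that ties cells to matrix glucans. The quick routine would leave large aggregates.

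Sonicate pilots from all three groups for 4, 8, 12 and 16 ten-second cycles, keeping them ice-cold. In three fields each, score the share of cell area in objects larger than pairs. Use throughout the shortest routine that makes this low in the most stubborn group without dimming or killing controls.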